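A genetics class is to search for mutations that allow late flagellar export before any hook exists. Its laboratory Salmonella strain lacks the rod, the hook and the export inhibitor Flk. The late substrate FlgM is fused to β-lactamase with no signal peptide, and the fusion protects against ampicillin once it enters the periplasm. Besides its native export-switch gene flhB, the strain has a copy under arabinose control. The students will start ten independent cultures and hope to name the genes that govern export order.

**1. How should the class collect its mutants?**

Include 0.2% arabinose in both cultures and plates. In this strain, expressing the second flhB copy masks the common flhB mutants and lowers mutant frequency a hundredfold or more. Spread 10^9 cells from each culture on bile-salt agar containing 15 µg/mL ampicillin. Incubate overnight at 37°C and replica-plate onto the same medium. Take one large and one small colony per culture, or choose at random if the aim is to estimate each class's share.

**2. Does every resistant colony reveal something about export order, and how can the students tell?**

No. This Salmonella selection produces secY mutants as well as flagellar mutants, and the best explanation is that they pass the fusion through the general Sec pathway. They can be roughly half of a collection picked by size, so treating every survivor as a switch mutant would badly distort the gene list.

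The decisive step is to delete fliP, which disables the flagellar exporter, in a copy of every isolate and then retest on ampicillin. An isolate that remains resistant is set aside as nonflagellar. Sequence its secY gene and the reporter's upstream junction, since a deletion there can supply a signal peptide.

**3. What should be done with isolates that lose resistance?**

Map and sequence them, looking first at flhBAE and fliE–fliR. The latter region includes the pore genes fliP, fliQ and fliR, which a search confined to switch regulators would overlook.

Next, delete the hook-length ruler gene fliK in each original isolate. In this background, that blocks pore mutants despite the absence of a hook, but spares mutants missing FlhB's cleaved domain. A need for FliK does not identify a pore mutant, because fliK mutations also arise. Restoring Flk inhibits both pore mutants and the shortened-FlhB mutants, so it cannot distinguish them. Nor does normal early export rule out a pore change.

Assign each isolate by its mapped sequence. If one recessive allele keeps returning, supply the wild-type gene and select again.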